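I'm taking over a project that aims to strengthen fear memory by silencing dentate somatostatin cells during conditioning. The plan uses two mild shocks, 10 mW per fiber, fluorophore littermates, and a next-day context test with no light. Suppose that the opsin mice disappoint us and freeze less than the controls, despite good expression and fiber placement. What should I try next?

We would have trained one version of the circuit and questioned another. When learning takes place under an imposed condition, taking that condition away can remove part of the means of remembering. The granule cells that we disinhibit probably get preferential entry into the memory, but the context may not drive them once inhibition returns. I could end up raising the shock intensity, or deciding that we had blocked learning, with a memory there all along.

So my next move would be to silence the same cells again. That can expose fear that a no-light test misses, though it hasn't held in every lab and I'd have to see for myself.

I'd use the same fibers, wavelength and 10 mW, with no shocks, for two minutes off, three on and two off. Every mouse would visit both a distinctly new context and the training context, in counterbalanced order. Better still, I'll schedule these sessions now, ahead of the no-light test, and add opsin mice shocked without light. If only the paired mice show a reversible rise over baseline, in either context, I'll conclude that the memory formed and natural cues retrieve it poorly.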